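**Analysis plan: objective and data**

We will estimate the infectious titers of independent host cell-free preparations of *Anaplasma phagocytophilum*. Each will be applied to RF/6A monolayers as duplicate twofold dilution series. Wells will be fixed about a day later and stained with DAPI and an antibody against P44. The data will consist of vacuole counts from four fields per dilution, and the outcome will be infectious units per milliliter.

A titer taken from untreated wells would be too low, by something like fourfold at 26 h. From about 18 h, primary vacuoles release their contents and give rise to secondary vacuoles, breaking the correspondence between vacuoles and infectious units.

We will therefore analyze only wells that received 105 µM chloramphenicol from 16 h until fixation at 24–26 h. This treatment suppresses release and preserves one round of infection. Plates that miss it will be repeated, and no multiplier will be applied to rescue them.

Eligible wells must have fewer than 50 doubly stained vacuoles per 40× field. We will multiply the mean count by the ratio of well area to field area and by the fold dilution, then divide by the inoculum volume in milliliters.

Acceptance requires counts that approximately halve between dilutions. Empty, APH_0032-positive surface vacuoles in parallel paraformaldehyde-fixed wells will flag a failed block.

Because the schedule is established for only one strain, we will verify release onset by passing hourly supernatants to fresh cells and schedule treatment about two hours before onset.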